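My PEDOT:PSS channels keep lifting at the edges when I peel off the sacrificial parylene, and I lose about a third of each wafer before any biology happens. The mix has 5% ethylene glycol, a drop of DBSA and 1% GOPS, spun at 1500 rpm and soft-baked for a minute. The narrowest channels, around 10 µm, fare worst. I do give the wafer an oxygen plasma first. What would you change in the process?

I'd thin the film first. Most likely the PEDOT:PSS runs continuously up the parylene sidewall, so peeling pulls on the channel edges, and narrow channels have the least area holding them down. Your formulation is standard.

- Spin at 2500 to 3000 rpm, and keep the sacrificial parylene around 2 µm thick so the film breaks at the step.
- Strengthen adhesion by extending the soft bake to about 2 minutes at 90 to 100 °C. Add GOPS on the day and spin within minutes of the plasma. Save the hour at 140 °C for after peeling, since it can bond the film to the mask.
- Clear any parylene or release soap from the openings with a 10 to 20% overetch, as narrow features can clear last.
- Peel slowly, folded back low, along the length of the channels.

To tell the causes apart, inspect a failed piece and its peeled parylene. Ragged flaps or raised rims suggest bridging, while whole channels coming away cleanly suggest poor adhesion or residue. Then quarter one wafer and compare your current process with faster spinning, longer baking and both.

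If losses persist, coat and cure a blanket film, then pattern it with a PEDOT-compatible resist and oxygen etch. Whichever route works, recheck transconductance, because it falls with thickness.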